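A retinal physiologist would naturally assume that the standard cocktail of glutamate blockers silences rod and cone signals. Yet the pathway reporting darkness can keep working, probably because one receptor type is incompletely blocked. The surviving response may then be credited to a different light sensor altogether.

The general point is that an obstacle can reduce a process and still let enough through to matter. Bring that thought to a construction job.

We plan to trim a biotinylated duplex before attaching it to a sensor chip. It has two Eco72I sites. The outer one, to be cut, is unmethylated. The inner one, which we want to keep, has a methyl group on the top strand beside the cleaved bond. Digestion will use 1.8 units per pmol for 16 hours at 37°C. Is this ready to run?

The methyl group is our blocker, and cutting at the inner site is the pathway presumed silent. Any that continues will shorten molecules we meant to keep. The physiologist can add another drug, whereas we must change the substrate.

On short single-site duplexes, these conditions cut roughly half of hemimethylated DNA, whichever strand is marked. We don't know why, and placing the methyl beside the bond is no guarantee. So order the inner site methylated on both strands, which leaves it almost entirely resistant. Because two sites halve the units per site, pilot the digest on unmethylated, singly methylated and fully methylated controls at your actual ratio. Proceed when the outer site cuts completely and the inner one survives.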